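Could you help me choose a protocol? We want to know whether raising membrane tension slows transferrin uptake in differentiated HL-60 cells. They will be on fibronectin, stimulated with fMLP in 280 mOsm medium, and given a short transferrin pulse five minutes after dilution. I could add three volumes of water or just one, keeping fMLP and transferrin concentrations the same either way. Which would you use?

Both options set the strength of the medium, while your question concerns a property of the cell. Living things often absorb a moderate disturbance, so half the push needn't give half the response. It may give nothing measurable.

With one volume, you could find normal uptake and conclude that endocytosis ignores tension, when tension had hardly moved. Stimulated HL-60 cells can keep both their polarity and their tether force, about 38 pN, at 140 mOsm. They probably draw on spare membrane or regulate their volume, though the mechanism isn't established. At 70 mOsm, expect polarity to collapse and the force to reach roughly 55–60 pN.

So three volumes is the better starting point, but labs disagree about the milder shock, and you should check your own cells. Pilot one, two and three volumes, giving 140, 93 and 70 mOsm. Treat surviving leading edges as a hint that the shock is still being absorbed. Then pull tethers by atomic force microscopy from the same cells before and five minutes after dilution, and use the mildest dose that reproducibly raises the force. Because severe dilution disturbs more than tension, confirm any slowing of uptake with a 40% radial substrate stretch, using cells plated on a pre-stretched substrate as controls.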